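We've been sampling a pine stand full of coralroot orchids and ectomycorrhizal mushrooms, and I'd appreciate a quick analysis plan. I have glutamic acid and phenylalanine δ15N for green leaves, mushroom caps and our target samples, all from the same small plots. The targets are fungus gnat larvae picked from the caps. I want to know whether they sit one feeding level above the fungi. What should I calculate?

The standard calculation uses glutamic acid (Glu) minus phenylalanine (Phe), and it misleads when the recipient is a fungus-fed plant, whose Phe rises far above its source's. Your targets are insects, in which Phe stays nearly constant and Glu gains about 7–8‰ per feeding step, so go ahead as usual.

Calculate TP = (Glu − Phe + 8.4)/7.6 + 1 for larvae and caps, then compare them within plots. Expect caps around 2–3. Larvae about one unit higher, with similar Phe, would fit a mushroom diet.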